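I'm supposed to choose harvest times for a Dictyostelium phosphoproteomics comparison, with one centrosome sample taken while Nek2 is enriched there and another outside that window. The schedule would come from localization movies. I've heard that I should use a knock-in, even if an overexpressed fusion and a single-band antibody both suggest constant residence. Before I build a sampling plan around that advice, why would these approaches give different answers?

The difference itself is clear: overexpressed Nek2 is centrosomal throughout the Dictyostelium cycle, and the knock-in is detectable there only around mitosis. Its cause is not settled. Excess protein may bind outside the usual window, though the fusions also differ in their tags. The permanent staining, known from one antibody, may come from a similarly sized protein. Alternatively, there could be a real interphase pool that is too faint to film or is displaced by the tag.

A faint pool would leave my enrichment window valid, but displacement would mislead me. Because my comparison depends on interphase being the low-Nek2 sample, I'll stain well-depleted cells beside the parent. Unchanged staining points to cross-reaction, while loss of staining means I should treat that sample as containing Nek2.

For the schedule, I'll film endogenous-promoter Nek2-mNeonGreen with mScarlet-α-tubulin, using tandem Neon if I need more light. I'll align the movies on microtubule breakdown, then collect one sample at the stage where the knock-in peaks and the other in interphase.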